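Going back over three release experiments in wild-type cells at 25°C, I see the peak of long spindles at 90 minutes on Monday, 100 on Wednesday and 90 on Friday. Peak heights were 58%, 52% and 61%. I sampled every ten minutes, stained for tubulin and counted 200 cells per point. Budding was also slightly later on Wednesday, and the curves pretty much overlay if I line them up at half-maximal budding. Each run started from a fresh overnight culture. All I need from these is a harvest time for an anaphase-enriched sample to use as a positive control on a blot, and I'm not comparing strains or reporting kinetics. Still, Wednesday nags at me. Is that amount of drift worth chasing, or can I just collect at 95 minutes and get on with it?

Collect at 95 minutes and get on with it. A ten-minute shift is a single sampling interval, and it is ordinary variation between releases from separate cultures. Budding moved with it and the curves overlay once aligned, so Wednesday's cells just left the arrest a little later and then cycled normally. The peak heights are fine too, since counting 200 cells gives you about seven percentage points either way from sampling alone.

At 95 minutes you are within about five minutes of all three observed peaks, so expect roughly half the cells to have long spindles, which is plenty for most positive controls. Keep the density, washes and medium temperature as they were. If you scale up, watch for slower washing delaying the release, and use budding as your check: if it runs ten minutes late, harvest ten minutes later.

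Fix a little of the harvested culture for tubulin staining so you know what went on the gel, and freeze several pellets at once so that one release covers all your blots.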